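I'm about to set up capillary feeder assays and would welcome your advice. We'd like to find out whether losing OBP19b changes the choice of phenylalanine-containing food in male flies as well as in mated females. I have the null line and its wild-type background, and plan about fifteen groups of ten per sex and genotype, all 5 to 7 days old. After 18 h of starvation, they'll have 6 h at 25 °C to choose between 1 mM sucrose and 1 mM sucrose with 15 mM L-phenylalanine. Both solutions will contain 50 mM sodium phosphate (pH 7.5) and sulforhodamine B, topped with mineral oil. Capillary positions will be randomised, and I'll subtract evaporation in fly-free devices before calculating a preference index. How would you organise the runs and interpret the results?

A two-choice capillary assay measures relative intake, so preference reflects what differs between the solutions, which here is phenylalanine. Sucrose could distort that choice if it were sweet enough to mask the amino acid, but 1 mM is a very weak stimulus, identical in both capillaries and for both genotypes. Your design should answer the question as it stands.

Run all four sex and genotype combinations together, for example five groups of each on three days. Start at the same time of day, keep humidity high, and intersperse the evaporation blanks. Calculate each group's index as (phenylalanine intake minus control intake) divided by total intake, and report total intake too.

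Treat each group of ten as one replicate and fit genotype, sex and their interaction, with day as a block. A lower index in nulls of both sexes would indicate that OBP19b promotes phenylalanine choice in both. Claiming a sex difference requires support from the interaction, since significance in females alone is insufficient. Mated females may well show the stronger baseline preference.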